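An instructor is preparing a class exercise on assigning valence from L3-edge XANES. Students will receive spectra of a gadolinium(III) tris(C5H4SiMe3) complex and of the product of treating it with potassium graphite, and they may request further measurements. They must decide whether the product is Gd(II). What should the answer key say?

Would nearly coincident white lines mean that reduction failed?

No. Gadolinium's added electron enters 5d, lowering the peak by 1 eV at most, against 7–8 eV for 4f.

What should students compare?

They should compare identically processed second derivatives of product, precursor and a 1:1 mixture. The precursor's minimum 2–3 eV below the white line disappears on reduction, as it would if a 2p→5d transition slid beneath the peak.

Which assignment earns credit?

Some Gd(III) could escape notice, so credit "predominantly Gd(II)" when that minimum is absent, UV-vis before and after XANES agrees, and air then nudges the peak upward.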